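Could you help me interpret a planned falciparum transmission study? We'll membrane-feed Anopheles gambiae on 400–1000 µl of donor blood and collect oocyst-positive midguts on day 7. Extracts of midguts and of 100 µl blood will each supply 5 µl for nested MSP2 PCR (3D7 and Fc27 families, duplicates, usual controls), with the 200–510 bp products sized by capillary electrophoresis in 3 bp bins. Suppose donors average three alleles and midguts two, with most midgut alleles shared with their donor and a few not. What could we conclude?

MSP2 genotyping distinguishes clones by allele family and length, so each allele marks at least one clone. Blood PCR mostly reflects abundant asexual parasites, whereas day 7 midguts contain parasites that passed through the gametocyte stage and multiplied in oocysts. A clone that is scarce in blood can therefore be easy to detect in a mosquito.

Shorter alleles can outcompete longer ones during PCR, which might hide a long minority allele. However, both sample types undergo the same assay, and a product of 510 bp still amplifies readily. Such bias could influence which rare clones are missed, but it would not create the alleles you find in midguts.

You could conclude that donors commonly carry several clones, that individual mosquitoes often acquire more than one, and that blood genotyping captures most, but not all, transmitted clones. Reproducible midgut-only alleles are best read as infectious clones that went undetected in blood. Both averages are minimum counts, and the drop from three to two is expected because each mosquito samples few gametocytes.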